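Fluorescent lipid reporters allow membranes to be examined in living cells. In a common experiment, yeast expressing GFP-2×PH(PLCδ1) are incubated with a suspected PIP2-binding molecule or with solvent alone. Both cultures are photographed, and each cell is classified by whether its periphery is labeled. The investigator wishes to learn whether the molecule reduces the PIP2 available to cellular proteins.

An unchanged image cannot exclude such an effect. Neomycin disturbs PIP2-dependent signaling while leaving peripheral labeling largely intact. The likely explanation, still unproven in yeast, is that the reporter outcompetes it. Stronger binders may behave differently.

The remedy is to make PIP2 scarcer with galactose-inducible PI3K p110α, and enzyme strength is the critical choice. Myristoylated p110α removes some labeling and suits microscopy. Soluble p110α leaves growth intact and suits plate assays. CAAX-anchored p110α removes so much PIP2 that little remains to lose.

Give raffinose-grown myristoylated and kinase-dead strains 2% galactose for five hours, each with and without compound. Verify that the enzyme alone produces intermediate labeling. Score over 100 cells per condition in three or more experiments, then calculate each strain's untreated percentage minus its treated percentage. Sequestration predicts the greater loss with active enzyme.

Next, spot soluble p110α and kinase-dead strains together on galactose agar containing a tolerated dose. Selective inhibition of the active strain supports reduced availability independently of the reporter. Separating sequestration from depletion requires measuring total PIP2.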